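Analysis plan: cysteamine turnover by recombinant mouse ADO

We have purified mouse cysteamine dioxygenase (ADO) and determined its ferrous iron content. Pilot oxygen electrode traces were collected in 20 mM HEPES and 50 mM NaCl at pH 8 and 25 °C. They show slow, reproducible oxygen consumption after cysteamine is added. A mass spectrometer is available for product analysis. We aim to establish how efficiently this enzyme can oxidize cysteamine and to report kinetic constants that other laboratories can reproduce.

Glycerol concentration will be the primary variable, because plain buffer leaves much of the attainable activity unused. At 55% glycerol, we expect roughly sevenfold higher kcat/KM and two to three times the saturated rate. Low percentages do little. Glycerol appears to shift cysteamine from binding the iron through its thiolate alone to productive binding through both thiolate and amine.

1. Each 1 mL reaction will contain 40 µL of 0.5 M HEPES at pH 8, 50 µL of 1 M NaCl, and 0, 500 or 688 µL of 80% glycerol, giving 0, 40 or 55% by volume. Water, enzyme and substrate will make up the rest. We will count glycerol from the enzyme stock.
2. We will omit sucrose, PEG-200, bovine serum albumin, taurine and glyceraldehyde, which inhibit. Reductants and chelators will be tested before use.
3. Solutions will be mixed thoroughly, equilibrated with air at 25 °C and gently aerated outside the sealed electrode chamber, since glycerol slows oxygen transfer.
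4. We will add enzyme, start with fresh cysteamine, and subtract matched enzyme-free rates.
5. Initial rates across a cysteamine series will be fitted to v = kcat[E][S]/(KM + [S]) separately at each glycerol level, counting only ferrous enzyme. Well below KM, sampling will be planned around a half-life of 0.693/((kcat/KM)[E]).
6. Hypotaurine measurements will check the gain, because oxygen uptake can be uncoupled from product formation. Glycerol alters ionization, so samples will be diluted and calibrated at each level.
7. We will adopt the best condition at our working substrate concentration, report its glycerol content, and match it in all kinetic and spectral comparisons. Ferric ADO will not be used to judge activation.

The supporting evidence is limited and the mechanism is inferred, so these checks are required. We will not extrapolate above 55%, or to other species or thiol dioxygenases. Peptide substrates probably gain little.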